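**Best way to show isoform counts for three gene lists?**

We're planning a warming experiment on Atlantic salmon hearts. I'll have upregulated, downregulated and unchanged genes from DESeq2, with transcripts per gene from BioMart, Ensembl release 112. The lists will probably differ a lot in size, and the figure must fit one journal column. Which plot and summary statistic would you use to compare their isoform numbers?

**Best answer**

That depends on whether the scale is open at the top, which you can't assume for counts produced by somebody else's software. When a system saves only so many items, its final category collects everything from there upwards. Plotted as an ordinary number, that category makes a long tail look short.

Your source lists at most ten transcripts for a salmon gene. The cause is probably technical, though unconfirmed. Whichever list is richest in isoforms has the most to lose, so the three could look more alike than they should.

Use a plot that sets the tens apart as "ten or more". Tabulate the entire annotation first, without BioMart filters, to verify the stopping point. Then stack three histograms showing proportions, with bins from one to nine and a differently shaded "≥10" bin. Print the percentage above that last bar in each panel.

If you add means, omit the ceiling genes from all three lists, including the unchanged one, and call the statistic "mean among genes with fewer than ten annotated transcripts". Make that exclusion only for this summary, and leave the genes in DESeq2.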